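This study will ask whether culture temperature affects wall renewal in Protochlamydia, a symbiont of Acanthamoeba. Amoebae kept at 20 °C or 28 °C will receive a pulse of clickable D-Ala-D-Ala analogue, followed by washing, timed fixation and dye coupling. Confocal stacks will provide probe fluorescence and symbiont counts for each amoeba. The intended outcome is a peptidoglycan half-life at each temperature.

The primary estimate will come from a chase with incorporation blocked. Washing alone can leave probe that replaces lost label, even with unlabeled competitor present, making fast renewal resemble dilution by growth.

At each temperature, we will first identify a fast, reversible inhibitor that prevents labeling when supplied with probe, starting with 125 µM MP265. Inhibitor, vehicle and excess D-Ala-D-Ala arms will be sampled at 0, 5, 15, 30, 45 and 60 minutes and hourly thereafter. Separate cultures will leave the inhibitor after one hour and spend 30 or 60 minutes without probe. A rebound will indicate an internal supply.

Background-corrected total fluorescence per amoeba will be fitted to L(t) = A·exp(−kt) + C, with ln(2)/k reported as the label half-life during synthesis arrest. Counterstaining, viability testing and a second inhibitor will control for symbiont loss and drug effects.

Rapid chlamydial ring turnover may not extend to this symbiont's sacculus. We will therefore accept the ordinary chase wherever it matches the blocked one.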